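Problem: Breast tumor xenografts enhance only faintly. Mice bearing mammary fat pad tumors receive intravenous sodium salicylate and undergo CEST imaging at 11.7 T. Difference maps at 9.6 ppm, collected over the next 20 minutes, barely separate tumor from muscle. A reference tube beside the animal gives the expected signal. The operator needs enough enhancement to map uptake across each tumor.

Cause: Tumor contrast develops as salicylate accumulates and exchanges saturated protons with water. It depends on delivery and time, so injecting the detectable molecule does not guarantee the strongest image. Aspirin, though initially invisible, is hydrolyzed within minutes in vivo and may distribute more favorably.

Remedy: Test aspirin DL-lysine alongside equimolar sodium salicylate, and scan longer.

1. Prepare a fresh 300 mM solution in sterile water. Verify that 100 µL, roughly 240 mg/kg of aspirin, is tolerated. Diluting to 200 mM costs about half the contrast.
2. Record a B0 map, unsaturated references (M0) and baselines, saturating at 6 µT for 3 seconds every 10 seconds.
3. Inject 100 µL intravenously and alternate ±9.6 ppm for 60–70 minutes.
4. Convert saturated signals to ST = 1 − Mz(+9.6 ppm)/M0, subtract mean baseline ST, and confirm that muscle stays flat.

Expect several percent enhancement at one hour.

Limits: Aspirin's roughly threefold advantage is tentative even in healthy kidneys and is not established in tumors, hence the salicylate arm. Enhancement does not measure tumor cyclooxygenase activity, since most conversion probably happens elsewhere.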